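Does identical treatment guarantee a fair comparison? Primary lung alveolar cells need supporting fibroblasts in culture, but those same fibroblasts make stem-cell-derived alveolar cells lose identity markers. Grow both that way, and the derived cells seem a poorer copy than they are.

Simulators meet this when they scale the charges of magnesium and calcium by one conventional factor. Magnesium behaves acceptably while calcium can bind too weakly, probably because it should keep more charge. Each shared setting favours whichever candidate it happens to fit.

**Worked case**

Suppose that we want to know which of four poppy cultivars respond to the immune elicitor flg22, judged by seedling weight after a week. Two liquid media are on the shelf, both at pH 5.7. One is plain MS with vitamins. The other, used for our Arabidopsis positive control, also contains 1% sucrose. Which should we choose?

The second offers continuity, but conditions established for a reference organism can leave others underrated. Here Arabidopsis resembles the primary cells or magnesium, well served by convention, while poppy bears the cost. Analogy cannot tell us which medium poppy needs. That comes from limited direct evidence that sucrose medium can obscure its growth inhibition, making responsive cultivars seem insensitive beside a successful control.

Choose the sucrose-free medium. Transfer seedlings aged two to five days into 500 µL each, with water or 5 µM flg22, using at least eight per treatment. Expect responders to be about a quarter lighter. Confirm the choice by piloting both media under identical handling before attributing any absent response to genotype.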